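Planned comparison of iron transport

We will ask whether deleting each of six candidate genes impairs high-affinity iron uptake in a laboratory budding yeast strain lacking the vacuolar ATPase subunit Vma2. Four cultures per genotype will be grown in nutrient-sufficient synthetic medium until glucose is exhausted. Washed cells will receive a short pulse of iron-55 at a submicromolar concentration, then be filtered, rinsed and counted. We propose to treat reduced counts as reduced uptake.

Uptake defects can escape notice when they are inferred from total cellular iron, which can stay level in post-diauxic synthetic cultures while molybdenum builds up. Our pulse measures entry itself, so that difficulty does not apply. Molybdenum would also be uninformative in a vma2Δ background, where it may already be elevated.

We will subtract counts from matched samples kept on ice, convert to iron taken up per cell per minute, and compare each double mutant with the vma2Δ parent by Dunnett's test. Significantly lower rates will be scored as impaired uptake.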